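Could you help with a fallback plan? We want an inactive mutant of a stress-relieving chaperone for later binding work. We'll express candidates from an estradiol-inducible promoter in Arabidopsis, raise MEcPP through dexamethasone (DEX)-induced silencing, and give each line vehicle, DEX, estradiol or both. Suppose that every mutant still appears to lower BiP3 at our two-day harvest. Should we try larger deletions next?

Consider what all those lines would share besides the chaperone: the treatment that turns it on. An effect that survives every change to an agent may come from how the agent is supplied. Nanodisks that ferry proteins to mouse blood progenitors, for instance, can boost cell numbers with nothing aboard, for reasons still unknown.

Your shared ingredient is estradiol. If it lowers BiP3, dead mutants will look functional, and you could discard the very ones you want.

On the limited evidence available, it can do just that, damping this response in plants with no estradiol-inducible construct while silencing and MEcPP hold steady. So test the parental silencing line with both inducers before cloning more, and preferably in your first experiment, in place of the unstressed groups. Give parent and mutants DEX with either estradiol or vehicle, using the lowest dose that reliably induces protein. Compare the log2 drops, with confidence intervals. A well-expressed mutant whose drop closely matches the parent's is your candidate for an inactive version.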